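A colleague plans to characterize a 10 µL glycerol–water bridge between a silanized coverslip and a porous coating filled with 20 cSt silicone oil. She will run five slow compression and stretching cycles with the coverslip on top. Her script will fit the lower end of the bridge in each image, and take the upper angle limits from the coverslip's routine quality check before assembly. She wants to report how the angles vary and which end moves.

The cycling is fine, but the script needs to fit the upper end too. Oil travels along the bridge to the coverslip, after which the quality-check angles understate its range. The glass angle changes steadily with the gap and shows no advancing or receding plateau. Its contact line barely moves, while the infused end does most of the sliding at an almost constant angle. Treating the oily glass as slippery would also understate the range, and swapping the plates will not remove the effect.

She should frame both contact lines, set a baseline on each plate, and extract two angles and two contact radii per image. She should then plot each against gap, separating compression from stretching. The radii show which end moves. The largest glass angle minus the smallest gives the range for that stroke.

These curves capture the difference between the ends, though whether they yield better predictions than dry angles is untested. I recommend going ahead once the script measures both ends with oil present.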